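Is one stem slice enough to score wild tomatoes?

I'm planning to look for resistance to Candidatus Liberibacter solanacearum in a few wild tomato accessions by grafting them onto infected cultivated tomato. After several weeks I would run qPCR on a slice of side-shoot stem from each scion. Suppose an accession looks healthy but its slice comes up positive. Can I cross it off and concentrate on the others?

Not on that result alone. Liberibacters move in phloem sap, your scion shares its phloem with an infected plant, and qPCR picks up DNA whether the cells are alive or dead.

The reason for care comes from greenhouse Oceanian citrus on Rangpur lime carrying the related Ca. L. asiaticus. Those scions can test positive in the stem all the way up, with nothing detected in leaves or forced regrowth and no transmission through budwood. It's an open question whether that carries over to tomato, so regard a stem-only positive as undecided.

Holding a plant and running a few more extractions is cheap. Repeat the stem test next to separate preps of midribs and young leaves from that shoot. Include uninfected plants and susceptible tomato scions grafted the same way, and make sure the stocks really are infected. Consistently positive leaves mean the accession isn't fully resistant.

If only the stem amplifies, the first thing I'd try is the citrus approach, timed by when your susceptible controls turn positive. Keep the accession, graft its tips onto healthy tomato, then cut it back, and score it from its leaves, its regrowth and the recipients' leaves.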